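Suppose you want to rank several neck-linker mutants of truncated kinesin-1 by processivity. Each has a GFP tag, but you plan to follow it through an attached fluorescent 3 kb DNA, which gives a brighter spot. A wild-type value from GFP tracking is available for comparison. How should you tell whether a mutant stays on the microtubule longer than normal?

An apparent gain could come from the DNA. Such a cargo extends runs around 1.5-fold in at least one truncated kinesin-1. That size is approximate, and mutants may differ, so dividing by 1.5 is no correction.

Film each construct, including wild type, in two colors. Score DNA-carrying and bare runs from the same movies, fit them with one minimum duration, and bootstrap the ratio of means. Unless they agree closely, keep both as references for any loaded measurement. Rank the mutants against wild type separately with and without DNA.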